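Dear student,

An immunologist would naturally assume that a B cell binding a bacterial sugar probe makes antibody against that sugar. Yet group B Streptococcus probes catch other B cells too, probably through receptors for sialic acid, and the count comes out high.

Someone sorting brain cells likewise trusts ACSA-2 to pick out astrocytes. Its dimly stained events bring along neuronal and vascular RNA, possibly because astrocyte membrane sticks to other material. In both cases, whatever carries the label gets the target's name.

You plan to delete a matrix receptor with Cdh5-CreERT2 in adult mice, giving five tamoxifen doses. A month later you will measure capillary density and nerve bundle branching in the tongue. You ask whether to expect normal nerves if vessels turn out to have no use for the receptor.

Your driver is the probe, endothelium is its target, and the unintended catch may be perineurium, the sleeve around nerve bundles. The nerves could therefore change anyway, and vessels would take the blame.

In young mouse back skin, perineurium expresses Cdh5 and is recombined, and losing a receptor there can alter branching. For adult tongue this is only a suspicion, with no predictable direction. No blocker or tighter gate can undo a deletion, so map a reporter under your five doses. Look for labeled, CD31-negative sleeves around neurofilament-positive axons, and test whether they lose the receptor. If they do, attribute any phenotype to Cdh5-expressing cells until a driver verified in tongue separates the candidates.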